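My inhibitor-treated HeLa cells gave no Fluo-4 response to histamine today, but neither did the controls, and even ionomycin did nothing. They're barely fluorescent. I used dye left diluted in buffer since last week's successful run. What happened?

Your dye has almost certainly gone off. Fluo-4 AM hydrolyses in aqueous buffer, and the resulting charged form can't enter cells. That explains the dim cells and failed ionomycin response, so today's run says nothing about your inhibitor.

Take a fresh aliquot, or dissolve a new vial at 1 mM in anhydrous DMSO. Just before use, dilute to 2 to 4 µM in serum-free HBSS containing calcium and 0.02% Pluronic F-127. Load for 30 to 45 minutes in the dark, wash, and allow 20 minutes for de-esterification.

Test one control well before treating the rest. You should see faint resting fluorescence, a rise within seconds of 100 µM histamine, and a large increase with 2 to 5 µM ionomycin.

If that well stays dark, the DMSO stock may have absorbed water, so open a new vial, and check the light path with any green fluorescent sample. If the cells load but fade before you stimulate, add 1 to 2.5 mM probenecid to slow dye export.

From now on, freeze the DMSO stock in single-use aliquots at -20°C, dark and with desiccant, and discard diluted dye the same day.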